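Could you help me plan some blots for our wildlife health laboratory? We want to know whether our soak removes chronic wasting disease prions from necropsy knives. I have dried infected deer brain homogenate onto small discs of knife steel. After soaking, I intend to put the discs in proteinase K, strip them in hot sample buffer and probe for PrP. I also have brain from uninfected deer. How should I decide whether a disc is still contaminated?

Most people would first look for a resistant core running 6–8 kDa below undigested PrP. That could miss contamination, because PrP digested on steel can survive as fainter bands that have not moved. The evidence comes only from a mouse-adapted strain on 316L beads, so establish what your deer material does before testing the soak.

1. Prepare infected and uninfected discs identically. Run these and both liquid homogenates with and without enzyme.
2. Try 25 µg/mL proteinase K, shaking for 30 minutes at 37°C.
3. Add reducing buffer into the digest and heat to 95°C for 10 minutes. Handling the extracts as infectious, blot equal disc equivalents with a core antibody that recognizes deer PrP.
4. Check that both undigested disc types give convincing signal, infected homogenate shifts, and both uninfected samples clear. Titrate the enzyme if uninfected discs retain bands.
5. Once those controls pass, count any PrP persisting on infected discs as resistant, shifted or otherwise.

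Then compare your soak with water and sodium hydroxide. An empty lane will not prove that infectivity is gone, which needs a bioassay.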